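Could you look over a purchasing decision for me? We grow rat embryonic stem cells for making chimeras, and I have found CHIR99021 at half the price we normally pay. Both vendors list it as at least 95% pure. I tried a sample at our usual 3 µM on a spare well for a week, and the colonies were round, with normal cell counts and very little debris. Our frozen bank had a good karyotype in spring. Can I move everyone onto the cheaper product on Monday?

Please wait until you have compared chromosomes. With a different vendor's CHIR99021, rat ES cells can reach twice their usual aneuploidy, or more, in about a week and still look just like your spare well. Aneuploidy reduces germline transmission. Matching purity labels do not tell you what the impurities are, and your spring karyotype describes cells that never met this product.

1. Protect the working cultures by freezing them or keeping them in the usual inhibitor. Set aside enough of that inhibitor for a control, even if you must reorder. Do not return the spare well to stock.
2. Decide what euploid fraction you require for injection and how large a drop would be unacceptable.
3. Thaw one karyotyped vial and divide it between two media that are identical except for the CHIR99021 vendor. Repeat with another vial or line if you can.
4. Carry both through at least three passages, roughly two days apiece.
5. Have someone score coded, G-banded slides, noting which chromosomes are lost or gained. About 55 metaphases per culture give 80% power for a 25-point drop. Twenty will show only gross damage.
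6. Subtract the new euploid fraction from the old. The approximate 95% margin is 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is each fraction and n is the number of metaphases.
7. Change vendors only if the new culture meets your injection requirement and the difference plus its margin stays below the unacceptable drop. Read more spreads if the answer is unclear. If the product fails, stay with your vendor and use unexposed cells.
8. Write the supplier and lot on each karyotype report, and karyotype again before making chimeras.

The evidence for this hazard is narrow, and the cheaper product may be perfectly good. The paired cultures let you find out without risking everyone's cells.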